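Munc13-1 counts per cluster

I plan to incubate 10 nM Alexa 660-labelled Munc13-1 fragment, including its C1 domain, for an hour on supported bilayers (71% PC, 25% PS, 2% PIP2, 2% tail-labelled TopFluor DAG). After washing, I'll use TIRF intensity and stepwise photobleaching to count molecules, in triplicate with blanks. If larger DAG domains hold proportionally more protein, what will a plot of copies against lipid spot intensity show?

I need both axes to track the amounts they represent, so I begin with the lipid. TopFluor sits on the tail, leaving the DAG headgroup available to the C1 domain, but it can self-quench when crowded. Would that bend the plot? If larger domains are simply more area at similar composition, each fluorophore is quenched by about the same fraction, and integrated intensity still scales with domain size. That changes the slope only. Substantial curvature would need packing density to change systematically with size, and nothing here suggests that it does.

Next I wonder whether the two labels interfere. TopFluor emits in the green, while Alexa 660 absorbs mainly in the far red, so spectral overlap is small. Energy transfer and bleed-through should be minor with separate excitation, and any transfer at constant protein density would again mostly rescale the lipid signal.

Then there is the counting. Bleaching steps become hard to resolve beyond roughly five to ten molecules, which could create a false ceiling if I used steps alone. Here I also have initial intensity, calibrated against single steps, to count the brighter spots. Unlabelled protein and losses during washing should remove a broadly similar fraction across domains, lowering the counts without erasing the trend.

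Given the proportionality you propose, I expect a rising, approximately straight line of Munc13-1 copies against background-subtracted, integrated lipid spot intensity, extrapolating to near the origin. A domain with twice the lipid signal should hold about twice as many molecules on average, with integer steps and considerable relative scatter at the dim end. I would use integrated intensity because peak brightness stops tracking size once domains exceed the diffraction limit. A plateau at a fixed copy number would argue against proportional loading and suggest an assembly of defined size.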